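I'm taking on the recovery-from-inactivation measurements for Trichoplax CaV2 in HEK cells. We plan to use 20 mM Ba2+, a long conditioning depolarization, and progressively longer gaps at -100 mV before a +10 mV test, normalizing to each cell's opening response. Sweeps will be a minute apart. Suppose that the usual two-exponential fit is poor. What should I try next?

Before adding a term, I should question using one early reference for a long run of measurements. If the full-scale response slips with use, later fractions come out too small, and a better-fitting equation merely absorbs the error.

My longest gaps come last, so recovery would look incomplete, and I might invent a very slow state. Real recovery has a component near 40 s, so I do need longer rests. But there's also an unexplained, Ba2+-specific loss over successive pulses, which survives 60 s at -100 mV.

That loss stops when each test step directly follows 50 ms at -200 mV. I'll first compare repeated +10 mV steps with and without this prepulse, keeping an eye on leak. It should flatten the series. Since hyperpolarization could also alter the recovery I'm timing, I'll move the kinetics to Ca2+, and use the prepulse before every step of any accompanying Ba2+ current-voltage curve.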